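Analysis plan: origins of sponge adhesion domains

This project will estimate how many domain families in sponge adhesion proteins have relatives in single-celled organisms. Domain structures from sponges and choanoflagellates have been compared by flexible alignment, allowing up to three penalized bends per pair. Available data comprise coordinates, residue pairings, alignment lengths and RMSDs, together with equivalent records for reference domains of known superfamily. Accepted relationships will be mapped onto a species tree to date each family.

**Scoring.** False links would make families appear too old. Even three penalized bends can conceal different arrangements of similar fragments, so RMSD after bending will not determine links. We will keep only the N residue pairings, taken before any distance-cutoff extension where available. Their original Cα coordinates will be centered and fitted with one Kabsch rotation R, retaining all outliers. RMSD will equal √(Σ‖aᵢ − Rbᵢ‖²/N).

**Calibration.** A link will require RMSD − mN to fall below a threshold. Both m and the threshold will maximize rejection of unrelated training pairs at 90% sensitivity.

**Validation.** We will confirm that refitting generally raises RMSD. Because the size of its advantage is uncertain, both versions will be assessed by true negative rate at equal sensitivity on held-out superfamilies, separately for random and hard decoys.

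**Dating.** Each family will be assigned to the last common ancestor of its linked members' species. Suspected hinged relatives will be inspected and, where appropriate, rescored by domain. Dates will remain provisional where a shared fold is the only evidence.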